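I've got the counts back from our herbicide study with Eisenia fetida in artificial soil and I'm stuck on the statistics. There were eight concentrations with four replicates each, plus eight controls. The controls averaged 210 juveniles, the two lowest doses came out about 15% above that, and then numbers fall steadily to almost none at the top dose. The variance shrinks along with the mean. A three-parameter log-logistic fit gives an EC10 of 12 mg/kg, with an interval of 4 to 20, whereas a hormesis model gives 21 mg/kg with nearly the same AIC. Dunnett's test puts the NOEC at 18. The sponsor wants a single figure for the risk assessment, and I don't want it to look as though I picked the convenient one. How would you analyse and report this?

I'd report the log-logistic EC10 as the single figure, currently 12 mg/kg (interval 4 to 20), with the hormesis fit as a sensitivity analysis. Near-equal AICs give little reason to prefer the extra parameter, and 12 is the more protective value. If the study plan specifies a method, that takes precedence.

First, though, refit both models to the replicate counts with negative binomial errors, because ordinary least squares misweights data whose variance falls with the mean. Write down your selection rule beforehand, for example keeping the simpler model unless hormesis improves AIC by more than 2 and clearly improves the residuals. Use profile likelihood or bootstrap intervals.

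Check the baseline too. The two high means probably pull the log-logistic plateau above 210, so its EC10 is measured from a higher starting point, which may explain much of the gap. Make sure the hormesis EC10 is relative to the fitted control rather than the peak.

Give the NOEC as supporting information, with its observed effect and minimum detectable difference, after rerunning the comparisons with unequal variances allowed for. A NOEC of 18 is compatible with an EC10 of 12, as four replicates can easily miss a 10% reduction.

In the report, show both curves over the raw counts, add the EC20 and EC50, and state whether using 21 would change the risk conclusion.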